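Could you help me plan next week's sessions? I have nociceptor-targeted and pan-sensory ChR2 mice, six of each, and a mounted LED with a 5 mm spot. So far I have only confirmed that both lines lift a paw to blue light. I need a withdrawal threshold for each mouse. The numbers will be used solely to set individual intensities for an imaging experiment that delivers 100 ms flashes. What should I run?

Give each mouse five 100 ms pulses at each of five intensities, and estimate the intensity producing 50% withdrawal. Start low, since it may lie under 0.5 mW/mm², and keep the spot size you will use for imaging.

If you were asking whether the lines behave alike, pulses could hide a difference by synchronizing their afferents. You would then add slow ramps and compare typical latency and within-mouse variability. Your numbers only calibrate later 100 ms flashes, however, so pulses of that duration measure exactly what you need.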